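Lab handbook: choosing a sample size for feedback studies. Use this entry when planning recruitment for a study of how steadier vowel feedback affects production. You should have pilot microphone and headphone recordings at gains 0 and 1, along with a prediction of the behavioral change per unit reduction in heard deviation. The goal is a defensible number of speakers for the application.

1. Track both recordings independently offline, because processing errors can leave about half the deviation at gain 0, and logs hide this.
2. In matching windows, compute c = 1200 × log2(F / baseline median) and D = sqrt(c1² + c2²), so that both signals share a scale.
3. Calculate each speaker's R = mean heard D / mean produced D, since your rig's residual may differ.
4. Base power on a reduction of 1 − R. If behavior scales proportionally, delivering half the intended reduction requires roughly four times as many speakers.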